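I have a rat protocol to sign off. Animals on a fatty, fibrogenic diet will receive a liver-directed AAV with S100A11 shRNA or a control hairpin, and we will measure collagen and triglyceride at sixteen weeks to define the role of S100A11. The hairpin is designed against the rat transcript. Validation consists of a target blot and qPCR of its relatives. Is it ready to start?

A species mismatch would be most people's first thought, but this hairpin is made for rat. What stops me is that months of suppression will be declared specific without anyone looking at a neighboring protein. Steady RNA doesn't guarantee steady protein, and whatever disappears unnoticed gets its effects booked to the target.

If our rats lost S100A10, and it acts as it does in mice, collagen would fall for a second reason and I'd overrate S100A11. Triglyceride could shift either way, because labs' mouse results conflict.

In mouse liver, extended S100A11 knockdown can lower S100A10 protein in a way that qPCR and brief cultures miss. The mechanism is unknown, so for rats this is only a suspicion, which a blot should settle. I'll add a one-month harvest, starting with eight per group, and measure both proteins and both mRNAs in each liver, using antibodies that distinguish the rat paralogs. I'll repeat that at sixteen weeks. If S100A10 declines, we'll silence it alone in another group to see what it does to fat and collagen on our diet.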